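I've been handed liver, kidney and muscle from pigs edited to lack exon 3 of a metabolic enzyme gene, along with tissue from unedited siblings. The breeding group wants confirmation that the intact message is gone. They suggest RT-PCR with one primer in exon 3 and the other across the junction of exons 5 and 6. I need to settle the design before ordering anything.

An RT-PCR band can come from any RNA carrying both primer sites, whichever locus made it. Mammalian genomes contain retrocopies, spliced mRNAs reinserted as DNA, and a recent one would keep exon 3 and the junction despite our edit. If it is transcribed, a true null pig could give a normal-sized band, as Rap1a knockout mice do. DNase would leave that RNA intact, and my no-RT lanes would be clean.

So my first job is to search the available pig assemblies with the spliced mRNA for intronless matches, including inside other genes' introns. If no transcribed copy fits my primers, I still expect blank lanes.

If copies turn up, I'll align them with the parent and choose an enzyme that cuts only the parental amplicon. I'll run cut and uncut products from both genotypes, with pure parental product to check digestion. My evidence will be the loss of fragments in edited pigs. I'll also sequence several clones from any surviving band and match them to loci. Exon-skipped messages will need separate primers outside the deletion.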